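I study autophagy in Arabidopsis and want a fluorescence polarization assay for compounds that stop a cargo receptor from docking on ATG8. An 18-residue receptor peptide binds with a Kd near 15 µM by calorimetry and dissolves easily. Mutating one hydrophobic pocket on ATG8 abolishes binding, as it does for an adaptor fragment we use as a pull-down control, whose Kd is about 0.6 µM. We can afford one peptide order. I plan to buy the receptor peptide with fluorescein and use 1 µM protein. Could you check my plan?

A quick run of that design could make good inhibitors look inactive, because there would be almost no signal to lose. At 1 µM protein, only about 6% of your tracer would be bound. Half binding would take about 15 µM, which consumes protein and makes inhibitors look weaker. The dye might also make the peptide insoluble, even if attached far from the motif.

Your tracer only needs to report whether the pocket is occupied, so the adaptor is the better candidate.

1. List the partners that may use this pocket, looking for shared key residues, interchangeable motifs and mutations that disrupt both interactions. Your pocket mutant already points to the adaptor.
2. Order the adaptor fragment labeled, keeping the boundaries known to bind, provided it is likely to stay soluble. Order the receptor peptide unlabeled. A labeled receptor peptide is an optional extra.
3. Spin the dissolved tracer and check that its fluorescence stays in the supernatant, since dye tolerance is hard to predict. Then titrate ATG8, with its pocket exposed, to measure Kd.
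4. Set total protein to P = Kd × f/(1 − f) + f × L, where L is total tracer and f is the fraction bound, about 0.5. If Kd remains 0.6 µM, 20 nM tracer needs 0.61 µM protein.
5. Titrate unlabeled receptor peptide to about twenty times its expected inhibition constant, here 300 µM. Require a sigmoidal fall toward free-tracer polarization. This validates the tracer and provides your positive control. Fit the full competitive equilibrium, because IC50 overstates the inhibition constant.
6. Check affinities without labels, but take working concentrations from your polarization curve and revalidate them in plates with DMSO.
7. Confirm hits by pull-down with the receptor itself. Competition does not prove identical contacts, so hits may block both partners, and receptor-selective compounds may be missed.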